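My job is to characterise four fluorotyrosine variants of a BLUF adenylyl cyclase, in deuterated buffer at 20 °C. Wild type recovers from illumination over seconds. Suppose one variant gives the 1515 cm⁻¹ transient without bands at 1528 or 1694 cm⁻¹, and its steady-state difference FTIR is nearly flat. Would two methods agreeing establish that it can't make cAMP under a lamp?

Agreement is persuasive only if the methods couldn't both miss the thing sought. A pulsed measurement can overlook an inefficient process whose product builds up under constant driving. A difference measurement overlooks anything that was there before the stimulus.

So the apparent stall at the anionic radical might conceal a trickle into a signaling state that survives for seconds. The flat FTIR might mean that some cyclase is already in a lit-like shape in darkness. I'd be adding two blind spots together and calling the sum proof.

A variant with this signature can in fact rival wild type in kcat/KM under continuous light, although those explanations are unproven and I don't know how often it happens. I could write only that no light state was detected and backbone changes were small.

To go further, I'll record visible spectra under sustained light, where a red shift of even 5 nm would be encouraging. Then I'll assay all four under the lamp across a range of ATP concentrations, and compare their absolute dark rates with wild type.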